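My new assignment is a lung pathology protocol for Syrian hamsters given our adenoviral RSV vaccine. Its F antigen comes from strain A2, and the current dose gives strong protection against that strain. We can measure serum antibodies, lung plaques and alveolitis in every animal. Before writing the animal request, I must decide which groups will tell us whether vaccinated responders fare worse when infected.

I need hamsters with antibodies and lung virus together. More A2 is unlikely to supply them, because matched protection tends to accompany seroconversion, and heavier inocula can add background inflammation. I'll pair an ordinary subgroup B inoculum with borderline vaccine doses, since full doses cross-protect. The cotton rat settings are 10⁵ pfu of B Wash 18537 and 2×10⁵ to 6×10⁵ particles, but I can't assume they transfer. I'll verify that the strain infects hamster lungs, titrate vaccine in two- to threefold steps toward three-quarters seroconversion, and count infected responders before sizing groups.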